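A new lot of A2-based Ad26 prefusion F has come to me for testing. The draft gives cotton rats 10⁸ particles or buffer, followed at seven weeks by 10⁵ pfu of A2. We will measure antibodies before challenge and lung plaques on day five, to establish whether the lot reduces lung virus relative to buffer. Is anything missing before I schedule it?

A potent treatment meets its exact target here, which tends to leave responders completely protected. That defeats any study needing responders that still become infected. For enhanced-disease work with this vaccine, tenfold more A2 barely helps and tends to inflame the lungs, so one uses B Wash 18537 after only 2×10⁵ to 6×10⁵ particles.

But my endpoint is protection itself. I need infected controls to compare with vaccinated rats, and a full dose with matched challenge is well suited to that. If every vaccinated lung is plaque-free while the controls are infected, I have my answer.

I'll schedule it unchanged, with 10⁸ particles and 10⁵ pfu of A2, compare the lung titres, and report negative lungs as below the detection limit.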